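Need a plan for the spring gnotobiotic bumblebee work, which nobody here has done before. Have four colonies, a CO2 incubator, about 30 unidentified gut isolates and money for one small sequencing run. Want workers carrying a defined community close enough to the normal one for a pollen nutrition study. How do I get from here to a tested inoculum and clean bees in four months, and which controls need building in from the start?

Let pupae emerge aseptically, then feed the workers a mixture of core isolates. In month one, identify your isolates by Sanger 16S, looking for Snodgrassella, Gilliamella, Lactobacillus, Bombilactobacillus and bifidobacteria, and request missing ones immediately. Grow the first two on blood agar at 35 °C in 5% CO2, and the others anaerobically on MRS with cysteine. Bank glycerol stocks and order irradiated pollen.

In month two, practise removing dark, late pupae from surface-disinfected cocoons. Hold them in sterile containers at about 30 °C and 60% humidity, without added CO2. Give adults filter-sterilised 50% sucrose and pollen you have checked by plating. Test guts by culture and 16S qPCR against blanks.

In month three, feed briefly starved, newly emerged workers about a million cells per strain in 10 µl of syrup. Sample at days 7 and 14, and spend your sequencing run on these guts, colony workers, controls, inoculum and blanks. Success means the core members persist at roughly normal loads. Keep month four for a repeat and a diet pilot.

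From the start, include uninoculated and gut homogenate groups, spread all four colonies across treatments, and treat each microcolony as the replicate. Collect twice the pupae you expect to need. Freeze parasite-screened homogenate in glycerol early, as it doubles as your fallback inoculum.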